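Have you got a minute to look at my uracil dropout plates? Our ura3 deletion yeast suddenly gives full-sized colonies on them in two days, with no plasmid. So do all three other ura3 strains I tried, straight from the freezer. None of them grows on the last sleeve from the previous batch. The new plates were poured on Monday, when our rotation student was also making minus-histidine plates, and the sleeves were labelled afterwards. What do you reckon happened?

I reckon those are minus-histidine plates in a sleeve labelled minus-uracil. They would contain uracil, and four strains growing on the new batch but not the old puts the fault in the plates. The other possibility is that the wrong dropout mix or a uracil supplement went into the flask.

To tell which, streak a Ura+ his3 strain and a His+ ura3 strain on both of Monday's batches, with an old uracil dropout plate as a control. After two days, look at the suspect plates:

- If only the ura3 strain grows, they are minus-histidine. The opposite pattern on the other batch confirms a straight swap.
- If both grow, they contain both nutrients, so the recipe went wrong.

Check your genotypes first, though. If any of the four strains is also his3, as BY4741 and W303 are, its growth already rules out a simple swap and points to the recipe.

I'd pour a fresh batch today, marking the plates as you go, and repeat any selections done on Monday's. Warn whoever is using the minus-histidine sleeves, too.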